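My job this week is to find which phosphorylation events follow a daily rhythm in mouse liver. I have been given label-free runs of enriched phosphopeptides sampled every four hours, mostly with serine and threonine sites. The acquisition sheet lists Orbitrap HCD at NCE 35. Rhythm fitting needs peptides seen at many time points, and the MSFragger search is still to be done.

Phosphate seldom stays on serine or threonine through collisions this hard. To fill my time series, I should treat it purely as a labile offset, even when a peptide carries several. That means no variable phosphate, just 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. A hybrid would keep pace at NCE 25, but here its intact forms contribute little, and offsets alone should match about 15% more spectra. That figure is tentative for liver, so I will search one time point each way before fitting any rhythms.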